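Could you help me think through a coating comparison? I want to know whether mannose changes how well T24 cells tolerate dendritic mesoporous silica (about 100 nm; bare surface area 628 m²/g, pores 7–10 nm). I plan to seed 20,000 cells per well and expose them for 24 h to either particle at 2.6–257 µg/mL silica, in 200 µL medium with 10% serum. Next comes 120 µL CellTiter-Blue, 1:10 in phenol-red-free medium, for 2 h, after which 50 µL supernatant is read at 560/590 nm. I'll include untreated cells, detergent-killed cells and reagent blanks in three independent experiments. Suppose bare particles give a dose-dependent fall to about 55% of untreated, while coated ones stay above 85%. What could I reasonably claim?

The signal reflects how much resazurin the cells reduce, so 55% indicates fewer or less active cells. Could the porous bare silica be soaking up dye instead? It would have to capture nearly half the resorufin. However, dye and silica are both negatively charged at medium pH, serum proteins already coat the particles, and changing the medium removes those still suspended. Adsorption on that scale is very unlikely.

If the gap holds across your three experiments, you can claim that T24 cells tolerate the mannose-coated particles better at equal silica doses over 24 hours in 10% serum, retaining over 85% of untreated metabolic activity, versus about 55% with bare particles.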